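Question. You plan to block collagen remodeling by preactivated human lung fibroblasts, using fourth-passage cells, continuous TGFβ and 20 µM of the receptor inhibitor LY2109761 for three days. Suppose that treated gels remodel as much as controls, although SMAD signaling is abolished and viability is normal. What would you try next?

Model answer. Everything rests on one concentration of a blocker. A compound that also stimulates a parallel process can replace the activity it removes. Thus BES, used to stop methanogens in lake water, can itself raise methane output, possibly via photosynthetic bacteria.

Here, drug-driven remodeling could replace receptor-driven remodeling and be mistaken for permanent activation. In dermal fibroblasts, LY2109761 inhibits near 2 µM but provokes remodeling through MEK–ERK at 20 µM, even without TGFβ, leaving SMAD silent and cells viable. For lung cells this is only a suspicion.

I would therefore go down in dose, measuring remodeling across a threefold series from 0.25 to 20 µM, with and without TGFβ. If the suspicion is right, intermediate doses should suppress it, and the highest should stimulate it alone.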